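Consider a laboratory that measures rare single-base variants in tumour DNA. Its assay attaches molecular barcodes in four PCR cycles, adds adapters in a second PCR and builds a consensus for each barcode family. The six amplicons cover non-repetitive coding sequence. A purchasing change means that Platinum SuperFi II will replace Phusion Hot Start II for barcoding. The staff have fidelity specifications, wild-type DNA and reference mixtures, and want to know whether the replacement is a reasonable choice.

The right criterion for a polymerase depends on which error could be mistaken for the signal. At short tandem repeats, that error is often stutter from strand slippage. Enzymes with similar proofreading and DNA-binding features can differ about twofold in stutter, and a difference introduced during barcoding survives consensus. Repeat assays therefore need it measured directly.

These six amplicons contain no repeat tracts. The errors that imitate their variants are base substitutions, which fidelity does predict. Choosing another high-fidelity proofreading enzyme is sound, and the ordinary verification for a reagent change is enough.

Prepare libraries from the wild-type DNA and reference mixtures, using the new enzyme in its own buffer. Confirm that each amplicon yields enough on-target reads and barcode families. After consensus, divide non-reference calls by all calls at each position in the wild-type sample to obtain the background. Then check that the mixtures return their expected variant fractions. If the existing acceptance criteria are met, adopt the replacement. No stutter comparison or adjustment is needed.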